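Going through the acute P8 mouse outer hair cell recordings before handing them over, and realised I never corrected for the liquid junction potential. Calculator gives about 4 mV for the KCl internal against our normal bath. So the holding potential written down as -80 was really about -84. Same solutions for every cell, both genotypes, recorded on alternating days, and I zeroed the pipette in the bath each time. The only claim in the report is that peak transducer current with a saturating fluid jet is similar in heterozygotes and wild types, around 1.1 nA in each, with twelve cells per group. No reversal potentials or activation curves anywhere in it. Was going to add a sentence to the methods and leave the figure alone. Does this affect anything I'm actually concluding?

No, the conclusion stands. The same solutions and zeroing gave every cell the same offset, so both genotypes were compared at the same potential, about -84 mV. With the transducer current reversing near 0 mV, that is about 5% more driving force than at -80 mV, equally in both groups. The 1.1 nA is still what I measured, so there is nothing to rescale or repeat, and the figure can stay.

I'll add this to the methods: "Membrane potentials are reported without correction for a calculated liquid junction potential of approximately 4 mV; the nominal holding potential of -80 mV therefore corresponds to approximately -84 mV."

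That also covers any -80 mV label in the figure or legend. I'll put the same line with the raw files so nobody applies the correction twice, then hand them over.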